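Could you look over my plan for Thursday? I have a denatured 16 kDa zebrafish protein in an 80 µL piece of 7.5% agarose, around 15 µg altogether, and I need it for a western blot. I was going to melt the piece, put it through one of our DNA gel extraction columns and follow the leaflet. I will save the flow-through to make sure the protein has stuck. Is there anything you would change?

Yes. Above all, put β-mercaptoethanol in before you melt the gel. Your flow-through could look reassuringly empty while most of the protein remains stuck through elution. Heat-driven oxidation is the suspected cause, and a reducing eluent won't fix it afterward.

Replace the kit's dissolving buffer with 800 µL of 7.5 M NaI plus 320 µL of 3.75 M NaCl. You will have 5 M and 1 M respectively, with a suitable 0.5% agarose. Add 12 µL of fresh β-mercaptoethanol for about 1%. Take the pH just under 5, which should give your small protein a little extra binding.

Warm it no longer than dissolving requires, and load it over two spins. Use absolute ethanol in place of the kit wash, which can strip protein. Recover your sample with 0.1% SDS in 20 mM Tris at pH 8.

I can't promise a particular gain, as the evidence is slim. Rehearse with a known quantity of spare protein, with and without thiol, and compare all fractions with the input, desalting the flow-through first.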